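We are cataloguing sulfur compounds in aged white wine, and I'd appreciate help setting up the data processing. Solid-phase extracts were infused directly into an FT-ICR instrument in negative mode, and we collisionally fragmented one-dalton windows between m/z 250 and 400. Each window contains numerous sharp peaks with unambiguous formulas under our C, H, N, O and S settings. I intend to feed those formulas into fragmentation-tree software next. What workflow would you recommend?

Test the formulas before building trees, because the software will explain fragments using only the atoms you give it. Wine contains phosphorylated metabolites and may carry halogenated vineyard residues. Any of these falling within about one peak width, m/R, of a CHOS ion could enter your catalogue under the sulfur formula.

First correct the mass scale with CO₂ and H₂O losses, retaining products that have no formula. Next, compile a wide range of neutral losses from negative-mode reference spectra, making sure that P, Cl and F are represented. Pair each singly charged precursor with every product in its window and compare the measured differences with your compilation. Use ±0.2 mDa until your standards suggest otherwise.

Now examine the hits that violate each formula. Repeated phosphorus losses from a supposed CHOS ion, for instance, justify reassignment with phosphorus if they outnumber hits to comparable decoys. Mark that entry as possibly mixed or wrongly assigned, and send the consistent ones onward, remembering that poor fragmentation says nothing about purity.

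Support for this approach is limited and comes from terrestrial organic matter, so verify suspect wine peaks by their isotopologues or at greater resolving power.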